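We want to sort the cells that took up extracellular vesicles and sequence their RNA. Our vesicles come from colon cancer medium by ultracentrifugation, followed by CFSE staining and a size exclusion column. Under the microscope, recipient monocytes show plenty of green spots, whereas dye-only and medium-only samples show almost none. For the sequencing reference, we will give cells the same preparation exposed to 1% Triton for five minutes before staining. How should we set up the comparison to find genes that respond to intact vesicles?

Best answer: Those spots arise through three steps, none specific to vesicles. The spin pellets protein aggregates along with membranes, CFSE attaches to amines on either, and the column lets large objects through together. A short Triton exposure may leave vesicles intact, leave aggregates behind, or create new ones. Your reference cells could therefore be about as green as your test cells. If both receive intact vesicles, real responses could cancel out of the comparison.

Settle this before paying for libraries.

1. Make treated and untreated eluates from equal shares of one pellet. Compare their fluorescence, particle concentration and appearance by electron microscopy. This is the decisive check on what your reference contains.

2. Where bilayers survive, test a bigger detergent volume and a longer incubation. Multiply the microliters of 1% Triton by 10^11 and divide by the number of particles to approximate detergent molecules per lipid. A result of only a few may be insufficient.

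3. Where fluorescent particles have no bilayer, consider gradient purification. Inspect the eluates again after either change, since neither is an established cure.

4. Dose monocytes by equal volume. Keep buffer, dye-only and processed unconditioned-medium groups, remembering that none can reveal aggregates shed by the cancer cells. Titrate the untreated eluate downward to verify that imaging detects a large decrease.

5. Quantify area above a blank-derived threshold, leaving out large autofluorescent debris. Work out 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval over separate preparations.

If the particles are gone and little signal remains, you can compare responses to detergent-sensitive material, with a processed detergent-only group to check for carryover effects. If much remains, describe sorted cells as positive for CFSE-labeled material, and do not attribute their genes to intact vesicles. They may still have taken some up. This behavior has been documented only narrowly, so let your own eluates decide.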